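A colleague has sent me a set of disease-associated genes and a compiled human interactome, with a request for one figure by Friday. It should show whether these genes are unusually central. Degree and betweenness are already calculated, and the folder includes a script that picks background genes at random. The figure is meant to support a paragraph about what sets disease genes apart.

What would that script actually tell me? If the list is rich in signalling or multifunctional genes, it could look central for that reason alone. Switching to a systematic map would leave this untouched, and controls of equal degree could still do quite different things.

So my background has to share the list's functions. I'll label genes with several dozen broad GO processes, propagating to ancestors and dropping electronic or interaction-based labels. Unannotated genes go out, and genes for this or related diseases cannot be controls.

Can I sample process by process? No, each pick would disturb other totals. I'll begin with a random set of the right size and score it by squaring and adding its count errors across processes. Then I'll try exchanging one member for one outsider, keeping only exchanges that lower the score, until zero or 100,000 tries.

I need 1,000 fresh starts, with plateaued scores and limited overlap. Friday's figure will plot the list's quantiles against both backgrounds. If the gap closes, the paragraph should say that functional makeup could account for it.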